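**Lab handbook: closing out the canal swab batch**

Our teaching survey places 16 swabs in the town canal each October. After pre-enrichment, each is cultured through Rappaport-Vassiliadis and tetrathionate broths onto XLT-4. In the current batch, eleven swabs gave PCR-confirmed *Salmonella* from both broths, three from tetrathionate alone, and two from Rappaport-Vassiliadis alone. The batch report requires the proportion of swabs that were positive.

1. Look for swabs that were negative in both broths. Those need their pre-enrichment streaked directly onto XLT-4, because both broths can miss culturable *Salmonella* from surface water. This batch has none.
2. Count each swab with a confirmed isolate as positive, because recovery from either broth is sufficient.
3. Report 16 of 16, or 100%, and name the media so that readers know how the figure was obtained.
4. Close the batch as usual, since further plating could not change any swab's score.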